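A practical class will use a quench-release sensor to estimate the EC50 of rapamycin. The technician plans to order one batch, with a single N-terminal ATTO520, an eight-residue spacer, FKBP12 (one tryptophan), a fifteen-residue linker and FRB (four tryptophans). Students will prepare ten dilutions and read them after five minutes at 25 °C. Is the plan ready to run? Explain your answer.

Model answer. The plan fixes an order for two unequal parts whose effect acts at very short range. In such a design, the label's neighbour influences how much quenching is available for binding to relieve.

Here the neighbour is tryptophan-poor FKBP12. This order gives the weaker response, probably because the dye meets fewer quenchers. Since even the better order brightens only about 1.5-fold, students could lose the curve in their pipetting scatter.

The order should be changed before purchase. The single N-terminal ATTO520 and its spacer should lead directly into FRB, followed by the linker, FKBP12 and a C-terminal purification tag. Adding a linker dye is no substitute, despite its value in some antibody sensors. It lowers this pair's response, possibly because the dyes quench each other regardless of rapamycin, and extra quenching helps only when binding releases it.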